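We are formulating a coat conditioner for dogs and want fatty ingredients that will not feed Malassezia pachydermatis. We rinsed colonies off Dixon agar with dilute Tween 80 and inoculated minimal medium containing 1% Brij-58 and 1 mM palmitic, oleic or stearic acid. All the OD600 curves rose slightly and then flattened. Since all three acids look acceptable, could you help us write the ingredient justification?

The Brij-58 in your medium stands out. Starved Malassezia fails to grow in it even on palmitic and oleic acids, which it otherwise uses well. Your slight rise may have come from Tween or Dixon lipids, so these curves cannot clear any ingredient.

Repeat the screen before writing. Collect colonies in water, then deplete their lipid by shaking about 5 million cells per ml in unsupplemented minimal medium at 33°C for three days. Dilute them tenfold into medium with 1 mM acid and 1% Tergitol NP-40, a carrier that supports no growth itself. Do not substitute Nonidet P-40. Read hourly for 72 hours against matching cell-free blanks, and verify that any cloudiness consists of cells.

Include Tergitol alone as the negative control and Dixon medium to confirm viability. The Brij failure is only lightly documented in your species, so run Brij with and without palmitic acid alongside.

Expect good growth on palmitic and oleic acids and modest growth on stearic acid. If that holds, none qualifies, and you should screen other candidates the same way.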